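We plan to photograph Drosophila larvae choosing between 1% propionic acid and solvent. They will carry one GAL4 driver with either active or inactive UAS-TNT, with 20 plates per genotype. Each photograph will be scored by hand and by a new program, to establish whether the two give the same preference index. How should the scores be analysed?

Two strains are being used to supply a working protein and its dummy, so differences between the groups can include effects of the strains themselves. Indeed, active UAS-TNT can apparently weaken attraction without a driver. Anyone attributing a deficit to neurons needs a dose at which driverless active-TNT larvae behave normally, and a difference from them as well as from the inactive control.

That error, however, requires a claim about why the larvae went where they did. This question concerns only whether they are counted correctly. A strain effect may well move some larvae, but person and program see the same photograph.

Keep the two genotypes and the planned dose. For each method, calculate (O − S)/(O + S) from the odor and solvent counts. Plot each plate's difference between methods against their mean, and report the average difference with its limits of agreement.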